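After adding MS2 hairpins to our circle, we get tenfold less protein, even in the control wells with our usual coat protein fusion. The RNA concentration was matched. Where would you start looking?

I'd start by leaving out the coat protein fusion. Your new circle can now bind it, so those wells may no longer be a neutral control. Transfect the old and new circles with and without the fusion, using an unrelated filler to keep the total dose equal, and read at about 24 hours.

If expression recovers without it, binding is the cause. Titrate the fusion down and compare it with MCP alone. If only the fusion represses, swap its partner for a neutral one such as Flag. Tethered CNOT7 (even catalytically dead) and DCP1A can repress circles despite the missing tail and cap, so neither is a safe control. If the fusion and MCP alone both repress, move the hairpins further from the IRES.

If the new circle is low by itself, the insert is probably disrupting IRES folding or initiation. Put the hairpins after the stop codon, with roughly 50 nucleotides of unstructured spacer on each side, and try two to four copies. Remember that on a circle, the far end of the 3' UTR leads straight into the IRES.

Before recloning, run both preps on a denaturing gel with and without RNase R. Hairpins can impair circularisation, so equal mass may contain much less intact circle, which calls for repurifying. Sequence the template too, as repeats rearrange easily.

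If all that looks fine, compare junction RT-qPCR at 6 and 24 hours to separate faster decay from poor translation, and try a same-length scrambled insert to see whether the hairpins themselves matter.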